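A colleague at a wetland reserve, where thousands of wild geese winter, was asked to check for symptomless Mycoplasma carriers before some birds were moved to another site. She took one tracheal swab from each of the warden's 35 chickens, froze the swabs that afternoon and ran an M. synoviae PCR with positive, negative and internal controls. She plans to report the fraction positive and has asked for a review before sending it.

A hasty verdict that she swabbed the wrong end would replace good samples with poorer ones. That objection belongs to carrier surveys of apparently healthy wild geese, whose mycoplasmas are associated with the cloaca and reproductive tract. In those birds the cloaca is the place to sample, and the limited evidence suggests that throat swabs miss most carriers.

Her birds are chickens, however, and her target is M. synoviae, which colonises their airways. Living beside geese does not change that. The trachea is the usual and appropriate site, and switching to the vent would be expected to lose most of her positives.

She should go ahead as planned. After confirming that the run controls behaved and that the internal control amplified in every negative sample, she should divide positive chickens by chickens with valid results. The report should name the host, swab site and assay, and explain that finding DNA does not by itself show disease. There is no reason to resample from the cloaca.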